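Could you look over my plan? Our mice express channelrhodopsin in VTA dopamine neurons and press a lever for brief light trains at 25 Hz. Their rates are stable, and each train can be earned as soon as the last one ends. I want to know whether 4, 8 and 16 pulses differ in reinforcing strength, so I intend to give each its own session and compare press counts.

Add a 1 s lockout, timed from train offset. With stimulation continuously available, even 4 pulses can keep a mouse pressing about as fast as it can, so your counts may tie. A short wait reveals which trains sustain responding across a gap.

Remove any training cue, then test one train length per session in 10-minute blocks with lockouts of 0, 1, 3, 10 and again 0 s. Recovery at the end argues against fatigue. Log presses during trains and lockouts separately, without rewarding them. Square-root transform counts from each block's last five minutes and test the within-subject interaction between train length and lockout. Confirm that any advantage survives excluding presses made during stimulation.

Pilot first, because labs' results differ. Waits of 3 s can suppress mice on every train, yet gradually trained rats can tolerate 20 s. Lengthen the wait if everything stays near baseline, and shorten it if everything collapses. Also pilot ratios of 5–10 presses per reward, although their support concerns frequency in rats, and higher ratios can abolish responding.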